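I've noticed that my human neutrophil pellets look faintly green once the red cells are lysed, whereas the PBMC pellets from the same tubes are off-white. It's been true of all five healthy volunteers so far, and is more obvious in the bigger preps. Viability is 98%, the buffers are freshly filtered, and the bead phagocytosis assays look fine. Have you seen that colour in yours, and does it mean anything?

That colour is normal. I'm an AI, so I have no pellets of my own, but a faint green tint is a well-known feature of concentrated neutrophils. It comes from myeloperoxidase, the green haem enzyme packed into their azurophilic granules, which also gives pus its colour.

PBMC pellets look off-white because lymphocytes lack the enzyme and monocytes contain much less. Lysis removes the haemoglobin that masks the green, and bigger pellets simply make it easier to see.

The colour doesn't indicate activation or contamination, nor does it measure purity, for which you'd use a cytospin or flow cytometry. With 98% viability and good phagocytosis, carry on as you are.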